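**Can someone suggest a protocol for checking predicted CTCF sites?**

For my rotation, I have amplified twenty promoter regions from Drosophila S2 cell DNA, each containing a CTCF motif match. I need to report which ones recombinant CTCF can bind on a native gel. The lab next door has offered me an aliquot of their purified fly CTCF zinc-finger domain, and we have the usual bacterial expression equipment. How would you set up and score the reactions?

**Best answer:** Some real sites are shifted by complete Drosophila CTCF but not by its eleven fingers in isolation. With the borrowed aliquot, you therefore could not tell a wrong prediction from a missed site. Regions beyond the fingers might assist binding, or the fragment might fold badly. The evidence is limited and qualitative, so I can't offer a failure rate or an affinity difference.

**Make the whole protein.** This choice matters most. Put the full open reading frame behind GST and purify it from E. coli. Don't let worries about degradation talk you into trimming it, because bacteria can supply enough active fusion. Check its integrity by SDS-PAGE, bearing in mind that its calculated mass is around 120 kDa. Should you see breakdown, try inducing in cooler conditions.

**Set up binding.** Label probes of 150–250 bp and begin with 0.2 µg of fusion apiece. A suitable buffer is PBS (pH 7.4) plus 10% glycerol, 0.1% NP-40, 5 mM magnesium chloride, 1 mM zinc chloride, 1 mM DTT and 200 ng/µl poly(dI-dC). After 15 minutes at room temperature, load a 3.5% native polyacrylamide/TAE gel. Give it three hours at 4°C and 12 V/cm.

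**Score against controls.** A proven site should shift, an unrelated probe should not, and GST by itself should do nothing. Report a promoter as negative only after it resists a whole titration of full-length protein that shifts the proven site. If the controls pass, accept a full-length shift even when the fingers disagree, and try a mutated motif if you remain unsure of specificity.

**Use the gift as an extra.** It lets you check the difference yourself and may resolve singly and doubly bound probes where motifs cluster. Add equal molar amounts, dividing nanograms by kDa to get picomoles.

To claim that CTCF actually occupies these promoters in S2 cells, you will also need a test such as chromatin immunoprecipitation.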